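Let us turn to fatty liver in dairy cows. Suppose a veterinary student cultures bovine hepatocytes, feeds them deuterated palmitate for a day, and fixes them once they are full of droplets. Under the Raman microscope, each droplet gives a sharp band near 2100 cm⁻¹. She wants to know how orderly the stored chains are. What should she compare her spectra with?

You might suggest labeled palmitic acid in oleic acid. But palmitate can make droplets ordered, and those mixtures can miss their band whatever the proportions. She should use phospholipids, drying DOPC with DPPC-d62 at ratios from zero to eight. She then interpolates their spectra and fits each droplet, allowing for background and baseline. The best-fitting ratio is her order index. This series spans nearly the full cellular range, with palmitate-loaded droplets close to pure DPPC-d62. Anything peaking lower is off the scale. The evidence comes from fixed HeLa cells, so she must check overlays in her hepatocytes.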